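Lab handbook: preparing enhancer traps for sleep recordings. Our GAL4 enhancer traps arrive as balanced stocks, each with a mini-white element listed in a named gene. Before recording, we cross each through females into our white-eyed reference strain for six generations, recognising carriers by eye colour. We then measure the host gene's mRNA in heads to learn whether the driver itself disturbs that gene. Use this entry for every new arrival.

1. Set up three PCRs before crossing: one from the element into the flanking gene, one within the element, and one at an unrelated genomic site. Test the arriving stock and reference strain too. Only the first reaction identifies your insertion. The others detect any copy of the element and confirm usable DNA.

2. Compare eye shades every generation, matching age and sex. Pigment depends on insertion site and copy number, so a new shade can mean that an unrecorded insertion has recombined away from yours.

3. Give every shade its own line, including the faintest. This step matters most. Your driver may be the pale one, previously masked by a darker insertion, and collecting only strong reds could discard it.

4. Genotype founders after they have bred, and choose by the junction product. An internal product without it means an insertion elsewhere. Do not substitute a lethality check, because both insertions can kill homozygotes. If no line has the junction, return to the arriving stock.

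5. Continue until carriers produce a single pigmented shade, then repeat the PCRs. A positive founder may still have carried both elements.

6. Compare mRNA and sleep in heterozygotes and wild-type siblings, keeping any second-insertion line as an extra control. That line need not behave like wild type and may even have more host transcript. Unchanged or raised expression after selection for dark eyes should send you back to step 4.

7. Plan for a small expression difference, with around six biological replicates as a starting point. A real heterozygote may be only a quarter down. Since ΔΔCt = −log2(expression ratio), that is about 0.4 cycles.

The evidence behind this entry is limited to one stock, so assume neither that extra insertions are common nor that pale is always right. Excluding tightly linked or similarly coloured insertions requires copy-number measurement or insertion mapping.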